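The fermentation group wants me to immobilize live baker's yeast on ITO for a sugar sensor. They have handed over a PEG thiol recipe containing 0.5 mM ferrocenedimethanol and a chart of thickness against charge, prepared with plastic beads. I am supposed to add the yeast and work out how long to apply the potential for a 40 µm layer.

I cannot read that time off a bead calibration. Living yeast may reduce the oxidized mediator, sustaining current while little PEG crosslinks. With E. coli, gel growth largely stalls below about 2 mM, but yeast need their own calibration. I will start at 5 mM and +0.8 V, then test 0.5–5 mM for 10–120 s with yeast present, plotting rinsed gel thickness against charge for each concentration. If charge rises without growth, I will add mediator. Only when safely above that range will I adjust time to reach 40 µm.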